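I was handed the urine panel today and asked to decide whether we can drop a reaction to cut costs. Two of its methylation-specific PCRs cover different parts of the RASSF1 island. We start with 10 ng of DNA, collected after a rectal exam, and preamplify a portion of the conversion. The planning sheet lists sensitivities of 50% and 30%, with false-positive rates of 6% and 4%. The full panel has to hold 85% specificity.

The weaker assay looks expendable, since methylation usually covers the island. But what is actually in the tube? A seventh of our conversion would hold about 430 copies per target before losses, few from tumor. Fragmentation separates the regions, and conversion separates the strands. These assays could easily be finding different men. The exam does not prevent dropout, and preamplification cannot copy an absent molecule.

First I need the independence value. Per 100 cases, U = a + b − ab/N = 50 + 30 − 15 = 65.

Next I allow for shared shedding, but only modestly. With M as the better count and k = 0.7, M + k(U − M) = 50 + 0.7 × 15, or about 60. Dropping the reaction could cost this island ten detections per hundred cancers.

Controls get the same treatment. U is 9.76, and the forecast is about 8.6, so keeping it costs roughly three points of specificity at this island.

I will confirm that both amplicons are short and, if practical, on opposite strands. Both run on every sample. Either one makes the island positive, I keep the stronger signal, and the island enters the score once.

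My k rests on sparse evidence, and this pair could be anywhere from mostly redundant to independent. I need a pilot on patient urine, because cell line DNA will not mimic its fragmentation. From the combined count C, I will estimate k = (C − M)/(U − M) using the pilot's own counts, then bootstrap patients for an interval. I will also repeat one assay on a fresh aliquot. If that adds as many cases, sampling is a likelier explanation than patchy methylation or strand effects.

For now, the reaction stays. It stays permanently if its added cases justify its added false positives, and then I must recheck the panel threshold against 85% specificity.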